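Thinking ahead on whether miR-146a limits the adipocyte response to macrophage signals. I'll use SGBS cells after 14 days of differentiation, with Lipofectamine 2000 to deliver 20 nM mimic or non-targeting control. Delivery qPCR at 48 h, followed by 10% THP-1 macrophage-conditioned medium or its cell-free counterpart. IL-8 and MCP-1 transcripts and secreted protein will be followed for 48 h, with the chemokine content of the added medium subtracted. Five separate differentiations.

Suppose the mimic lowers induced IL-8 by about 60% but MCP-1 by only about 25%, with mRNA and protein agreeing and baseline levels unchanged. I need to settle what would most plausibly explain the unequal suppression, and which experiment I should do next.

Let's follow the adipocyte. For 48 hours it loads mimic and should lose some IRAK1 and TRAF6. It barely divides, so we expect repression to last through stimulation. Our delivery qPCR also counts mimic trapped in endosomes, but suppression relative to the control argues that enough is active.

Now conditioned medium arrives, probably carrying both IL-1β and TNF-α. Within minutes, IL-1 signalling meets a weakened IRAK1/TRAF6 relay, while TNF signals around it through TRAF2 and RIPK1. An unstimulated cell uses little of either route, which fits our unchanged baseline.

Could this be an SGBS peculiarity? We would need substantially different wiring from primary adipocytes, and these pathways are shared. The percentages may shift, but the explanation is unlikely to.

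Most plausibly, then, IL-8 depends more on the IL-1 arm, including its p38/JNK support for transcription and mRNA stability, while MCP-1 is sustained more by inputs that bypass it. Next we cross mimic and control with conditioned medium containing IL-1 receptor antagonist, TNF-neutralising antibody, both or neither, and blot for IRAK1 and TRAF6. We expect IL-1 blockade to lower IL-8 more than MCP-1 and leave the mimic little further effect, while TNF blockade removes much of the resistant MCP-1.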